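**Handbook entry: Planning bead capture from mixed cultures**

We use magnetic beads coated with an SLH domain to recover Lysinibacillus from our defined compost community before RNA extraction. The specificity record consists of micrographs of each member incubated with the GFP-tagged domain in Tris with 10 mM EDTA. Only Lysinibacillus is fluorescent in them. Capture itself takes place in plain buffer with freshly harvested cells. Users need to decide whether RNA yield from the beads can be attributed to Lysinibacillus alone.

That attribution depends on what the domain binds on untreated cells, which the record does not show. Complete these steps first.

1. **Mark every dark member as unresolved.** EDTA sheds lipopolysaccharide and breaks up S-layers. A member whose ligand lies there could look blank on a slide, yet ride the beads and contribute RNA.

2. **Prepare untreated and treated portions of every member.** This step matters most. Do not exempt Gram-negatives, because lacking the recognized SLH wall ligand does not rule out surface binding.

3. **Label both portions alike, so that EDTA is the only difference.** Begin with washed exponential-phase cells, about 0.16 µM probe and 50 mM Tris-HCl, pH 7.4. Include 10 mM EDTA in the treated portion, hold both at 37°C for one hour, and wash twice.

4. **Run free GFP and a binding-site mutant.** These reveal nonspecific sticking. Substitute alanine for the conserved motif arginine and confirm loss of labeling on the domain's native host, since not every motif substitution abolishes binding.

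5. **Score whole cells against phase contrast.** Fluorescent fragments can mimic positives.

6. **Classify each pair.** Any member labeled untreated is a possible contaminant, even if EDTA erases its signal. Persistent labeling is consistent with an anchored ligand, and enhanced labeling suggests previously covered sites. A strain that is dark both ways has no detectable binding.

7. **Base the capture decision on the untreated portions, because these resemble what the beads meet.** If another member labels, change the capture reagent or use species-specific RNA measurements in place of total yield.

8. **Plate a trial bead fraction and identify the colonies.** Support for EDTA-sensitive binding comes from limited microscopy, which cannot predict how much carryover our community will produce.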